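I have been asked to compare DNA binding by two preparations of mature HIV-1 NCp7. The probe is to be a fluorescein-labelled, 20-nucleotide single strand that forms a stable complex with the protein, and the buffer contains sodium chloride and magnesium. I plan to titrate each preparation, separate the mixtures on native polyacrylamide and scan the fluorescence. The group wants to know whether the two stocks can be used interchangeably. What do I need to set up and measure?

First I should settle where the complex will run. NCp7 can make DNA migrate faster than its free form. That happens in agarose with dilute single-stranded circles thousands of nucleotides long, which the protein draws into compact particles. My probe is only 20 nucleotides long, so it has no large coil to shrink. Its stable complex will run behind the free probe in polyacrylamide, and ordinary retardation is the right readout.

That gives me the following plan.

1. I will measure both protein concentrations by the same method, so that a difference in the stock labels does not pass for a difference in binding.
2. I will fix the probe at the lowest concentration that scans reliably, and make matching twofold dilution series of the two preparations. Each series needs a tube without protein and enough protein at the top to reach a plateau.
3. I will equalise the storage buffer carried into each tube and incubate everything for the same time at the same temperature.
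4. I will load both series on one native gel, keep it cool, and stop while the free probe is still well inside it.
5. I will scan without saturating the detector, subtract background, and measure the free band and the slower complex bands. Anything caught in a well gets its own note.
6. For each lane, I will calculate fraction bound as retarded signal divided by the sum of retarded and free signal, then plot that against protein concentration.
7. I will repeat with fresh dilutions to see how much the midpoint varies between runs.

If the midpoints and plateaus agree within that variation, I will treat the stocks as interchangeable for this assay. Otherwise I will keep them separate and recheck the weaker one.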